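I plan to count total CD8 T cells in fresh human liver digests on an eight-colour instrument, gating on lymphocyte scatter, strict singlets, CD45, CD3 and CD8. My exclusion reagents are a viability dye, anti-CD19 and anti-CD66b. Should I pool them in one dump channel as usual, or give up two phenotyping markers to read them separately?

Best answer: A dump hides what it removes, which matters when a marker turns up on unexpected cells in a new tissue. For you to lose T cells that way, they would have to carry something in the cocktail.

In liver the concern is CD14, which some strongly cytokine-producing CD8 T cells acquire. Labs disagree on how many, so people who stain for it should keep it separate and check their own samples.

Your cocktail has no CD14. It removes dead cells, B cells and granulocytes, while scatter and CD3 deal with monocytes. Any CD14-bearing T cells will stay in your total. Pool the three reagents and keep your phenotyping markers.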